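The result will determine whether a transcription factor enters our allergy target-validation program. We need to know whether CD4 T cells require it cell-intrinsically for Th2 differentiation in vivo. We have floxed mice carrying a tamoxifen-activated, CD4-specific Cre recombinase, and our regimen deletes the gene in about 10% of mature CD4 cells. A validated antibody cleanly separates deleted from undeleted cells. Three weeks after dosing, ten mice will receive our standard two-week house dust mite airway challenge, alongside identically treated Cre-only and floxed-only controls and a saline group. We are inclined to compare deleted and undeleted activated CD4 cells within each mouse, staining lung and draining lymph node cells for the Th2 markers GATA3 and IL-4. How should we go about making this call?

Deleting the gene in only 10% of CD4 cells leaves the other 90% to supply cytokines and drive airway inflammation. Those neighbors could rescue a defect in a secreted signal, but that suits your question, since a cell-intrinsic requirement should persist in a shared, largely normal environment. Numbers should also be workable. If you recovered 5,000 activated cells, about 500 would be deleted, giving a counting error of roughly two percentage points on a Th2 frequency of 20%.

Tamoxifen also acts on estrogen receptors and can alter immune responses, while activated Cre can damage DNA. Three weeks allows the acute effects to subside, and any lingering drug reaches both populations within a mouse. Both also carry Cre, and comparing your Cre-only and floxed-only animals will reveal any general effect of the recombinase. Neither is likely to produce a difference specific to deleted cells.

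House dust mite drives proliferation and lung recruitment as well as differentiation, so deleted cells could be scarce in the lung for reasons unrelated to Th2 fate. However, you are scoring Th2 markers within each activated population, so lower abundance alone will not lower that fraction. Sampling the draining node also helps distinguish cells that never differentiated from cells that differentiated but failed to reach the lung.

Your antibody defines the groups by protein, which could mislead if intact cells lacking expression were counted as deleted. Its validated, clean separation argues against that, and the challenged floxed-only mice would expose any such negative population.

I am fairly confident that your within-mouse comparison is the right design, so run it as proposed, treating each mouse as one paired observation per tissue. Advance the factor if deleted activated cells show consistently and substantially lower GATA3-high and IL-4-positive fractions than their undeleted neighbors in node and lung. If the two populations match closely despite a clear response over saline, it has not earned a place in the program on these grounds.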